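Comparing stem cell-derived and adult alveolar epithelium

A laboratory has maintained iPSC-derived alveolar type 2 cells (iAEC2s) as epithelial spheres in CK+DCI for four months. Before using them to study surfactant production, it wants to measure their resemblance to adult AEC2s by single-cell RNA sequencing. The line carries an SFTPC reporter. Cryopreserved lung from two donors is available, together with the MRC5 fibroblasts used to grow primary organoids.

Each population should be grown in conditions that preserve its identity. Identical treatment seems fair, but the MRC5 cells that sustain primary AEC2s reduce SFTPC and NKX2-1 in iAEC2s within seven days, and a fraction become KRT5-negative, KRT17-positive transitional cells. Equal duration also misleads, because iAEC2s fill a culture about three times sooner and accumulate KRT8 and KRT17 when left longer. The benchmark is therefore a feeder-free culture matched for medium, confluence and capture day.

1. Pilot the growth rates. The following timings are working values.
2. Twenty-one days before capture, combine 5,000 sorted primary AEC2s and 50,000 fibroblasts per 24-well insert in 100 µL of 1:1 Matrigel and medium. Avoid passaging, which lowers SFTPC and colony formation.
3. Seven days before capture, plate dissociated iAEC2s alone at 400 cells/µL in Matrigel droplets. As a format control, seed 10,000 per insert in 100 µL of the 1:1 mixture. Include coculture only to measure the fibroblast effect.
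4. Supply CK+DCI every other day, with 500 µL beneath inserts.
5. On capture day, isolate uncultured AEC2s from both donors, since culture dampens maturation and immune genes.
6. Sort live cells, taking EPCAM-positive cells from cocultures. Verify that feeder-free iAEC2s remain reporter-positive, typically above 95%, but leave the reporter ungated so that drift stays visible.
7. After sequencing, look for SFTPC-low clusters rich in KRT17, KRT8 and CLDN4. Calculate Pearson correlations between samples over about 3,000 variable genes.
8. Score maturation within cell cycle phases, because it declines with proliferation and iAEC2s cycle far more.
9. State that feeders and duration differ, so cell origin alone cannot be credited with the differences.

Evidence for the fibroblast effect is limited to one iPSC line, one fibroblast line and one medium. Test other fibroblasts or feeder-dependent protocols for a week, measuring SFTPC and KRT17. If a shared feeder-free medium preserves both populations, matching conditions is reasonable.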